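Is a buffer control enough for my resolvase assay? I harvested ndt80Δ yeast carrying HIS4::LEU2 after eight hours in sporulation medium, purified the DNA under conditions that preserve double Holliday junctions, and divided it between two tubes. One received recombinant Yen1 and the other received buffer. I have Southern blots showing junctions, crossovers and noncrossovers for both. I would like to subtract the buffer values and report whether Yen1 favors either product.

**Best answer:** Yes, go ahead with the subtraction. Express crossovers (CO) and noncrossovers (NCO) as percentages of lane signal, then calculate:

(CO with Yen1 − CO with buffer) / (NCO with Yen1 − NCO with buffer).

A value near one indicates little preference.

This calculation can mislead when a nuclease is induced inside living ndt80Δ cells. Those cells keep making double-strand breaks, and the enzyme probably cuts young intermediates that would otherwise have become NCOs. The control then overstates the NCO background, so an unbiased enzyme can look CO-specific. In that setting, you would let junctions accumulate, stop new breaks and wait for products to plateau before inducing.

You purified the DNA before adding Yen1, however. Neither tube can make meiotic breaks or carry out repair, so there is no ongoing NCO production for the enzyme to displace. The buffer tube correctly accounts for products present at harvest and any that arise during handling.

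Confirm that junctions disappear as products appear, repeat with an independent preparation, and describe the result as Yen1's behavior on isolated DNA at this hotspot.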